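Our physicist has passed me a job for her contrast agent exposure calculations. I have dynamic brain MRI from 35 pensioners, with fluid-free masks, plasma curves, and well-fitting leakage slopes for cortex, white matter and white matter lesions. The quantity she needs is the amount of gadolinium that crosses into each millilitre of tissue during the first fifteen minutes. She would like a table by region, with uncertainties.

The obvious move is to multiply each slope by the plasma curve's fifteen-minute integral. Is anything wrong with that?

Slopes blend permeability with vessel surface. For claims about leakier walls, I'd show plasma volume and contrasts before and after adjusting for it, remembering that widened vessels can make adjustment hide real increases. I'd also check its direction in lesions, where reports conflict.

But she wants entry per millilitre, to which surface rightly contributes. I'll multiply the unadjusted slopes as planned and send regional means with confidence intervals.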